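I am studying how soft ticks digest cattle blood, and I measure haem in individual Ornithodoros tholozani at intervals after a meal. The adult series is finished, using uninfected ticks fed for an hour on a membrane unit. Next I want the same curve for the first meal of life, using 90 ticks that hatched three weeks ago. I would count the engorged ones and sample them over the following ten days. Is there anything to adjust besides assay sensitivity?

Ticks taking their first meal are larvae, and in this species larvae seldom feed well through a membrane. They appear too tiny to attach, so your adult routine may provide almost nothing to assay. They will, however, engorge while lying in blood overnight.

At three weeks, yours fall inside the usable range of 14–32 days. Use heparinized cattle blood collected within the past week and negative for *Borrelia* by PCR. Immerse groups of five in 100 µL in 1.5 mL conical tubes, and hold them overnight in a water bath set to 35°C. Pipette away the blood and rinse three times with phosphate-buffered saline, which also reduces surface haem. Dry them on tissue, then keep each engorged larva in a separate ventilated tube in the dark at 25°C and 80% relative humidity.

Try a few tubes first and write down the duration, as no best time is known. Define time zero as removal from blood. Feeding could have occurred at any point that night, so your earliest samples will not be directly comparable with those from adults.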